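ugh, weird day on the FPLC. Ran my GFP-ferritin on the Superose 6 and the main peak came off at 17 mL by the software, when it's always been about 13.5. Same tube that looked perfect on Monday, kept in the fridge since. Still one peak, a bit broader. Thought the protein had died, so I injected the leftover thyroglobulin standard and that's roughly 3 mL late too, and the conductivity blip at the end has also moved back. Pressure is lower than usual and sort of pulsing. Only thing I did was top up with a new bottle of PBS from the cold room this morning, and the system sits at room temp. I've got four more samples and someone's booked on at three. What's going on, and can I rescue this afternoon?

You almost certainly have air in a pump head, from cold PBS outgassing as it warmed. The software assumes the set flow, so at about 80% delivery everything looks late, including the salt blip. Your protein is very likely fine.

Stop and switch to room temperature, degassed PBS, or warm yours in a water bath and vacuum degas for 10 minutes. Take the column offline, draw buffer through each pump head's purge valve with a syringe until no bubbles appear, and run a pump wash. Then collect at 1 mL/min for two minutes, expecting 2 g and steady pressure. If it still pulses, check the inlet filter and fittings, then flush with water, 20% ethanol, water and PBS to free a sticky check valve.

Reconnect drop to drop. If you see air in the bed, it needs a slow flush with degassed buffer for a couple of column volumes, so borrow a column or rebook.

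Otherwise, allow 30 minutes for the fix and about 50 per run at 0.5 mL/min on a 10/300. Run the most urgent sample first, using the conductivity blip to confirm recovery, and message the three o'clock person now. The rest can wait in the fridge, and today's fractions are worth keeping.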